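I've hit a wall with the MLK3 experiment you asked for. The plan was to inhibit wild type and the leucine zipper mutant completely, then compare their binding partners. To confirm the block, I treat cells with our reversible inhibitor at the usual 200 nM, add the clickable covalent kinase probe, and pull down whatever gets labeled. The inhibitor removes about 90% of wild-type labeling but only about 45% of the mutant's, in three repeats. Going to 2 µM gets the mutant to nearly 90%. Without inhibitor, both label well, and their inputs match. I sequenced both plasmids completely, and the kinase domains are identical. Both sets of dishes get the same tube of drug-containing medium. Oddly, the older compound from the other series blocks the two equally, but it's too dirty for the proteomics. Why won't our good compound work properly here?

Your compound is probably working properly, but prefers a kinase conformation that the zipper mutant rarely adopts. The zipper drives MLK3 dimerization and activation loop autophosphorylation, so identical kinase domains can present different pockets. Your numbers fit a simple tenfold shift in apparent IC50, from roughly 20 to 250 nM. I'd consider two explanations.

1. Most likely, the good compound favors the dimeric or activated state, while the older one binds either state. Blot both proteins for activation loop phosphorylation (Thr277/Ser281) and titrate both compounds, since a saturating dose of the older one could hide the same shift. If only the good compound shifts, that supports state preference, and the mutant simply needs more drug.

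2. The covalent probe may outrun the reversible inhibitor on the mutant. It captures kinase whenever the drug lets go, so faster labeling understates occupancy, and the uninhibited samples can look equal because both have saturated. Try labeling for about 2, 5, 15 and 30 minutes, with and without inhibitor, keeping drug present throughout. If the gap closes at early times, use a shorter pulse or less probe.

I'd do the time course first, then titrate from 10 nM to 10 µM with labeling still in its linear range. If that's ambiguous, NanoBRET target engagement avoids the covalent probe. To test the role of pairing directly, see whether fusing an unrelated dimerization domain to the mutant restores sensitivity.

For the proteomics, don't compare them at 200 nM unless the gap proves to be a probe artifact, because you'd confound the mutation with occupancy. Use the lowest dose that saturates the mutant on both lines, probably 2 to 5 µM, with DMSO controls for each, and keep drug in the lysis and wash buffers. Check selectivity at that dose by running your probe competition with a mass spectrometry readout. If it's too dirty, try another clean series, or use kinase-dead versions of both constructs, remembering that these may not mimic the drug-bound conformation.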